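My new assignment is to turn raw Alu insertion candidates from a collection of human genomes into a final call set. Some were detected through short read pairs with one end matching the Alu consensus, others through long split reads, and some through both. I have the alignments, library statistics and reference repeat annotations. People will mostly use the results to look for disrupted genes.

Trimming narrowly around known Alus won't suffice. Their ancestor, 7SL RNA, also matches the consensus but is labelled srpRNA, so I'll reject everything within 200 bp of a 7SLRNA annotation.

Around Alus themselves, I must sort by evidence. Oddly sized fragments make normal pairs suggest insertions hundreds of bases away, so pair-only calls need one library fragment length of clearance. Long split reads with unique anchors lack that weakness and can skip this mask.

Since these widths aren't established optima, I'll plot call density against distance and adjust.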